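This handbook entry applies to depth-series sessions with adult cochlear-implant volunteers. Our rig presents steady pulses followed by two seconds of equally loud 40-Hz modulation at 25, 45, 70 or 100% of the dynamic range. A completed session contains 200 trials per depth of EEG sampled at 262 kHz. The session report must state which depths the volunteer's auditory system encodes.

1. Analyze the steady-state response during modulation. Change responses usually disappear below full depth despite continued encoding, making fitted thresholds inflated or indeterminate.
2. Interpolate across pulses before filtering, because implant artifact also contains 40 Hz.
3. Record full-depth runs at 34, 37, 40 and 43 Hz, and divide the unwrapped phase-lag slope, in degrees per hertz, by 360. Require about 0.03–0.05 seconds, because artifact has almost no delay.
4. Test each depth's complex 40-Hz coefficients with Hotelling's T². Report the shallowest significant depth as an upper bound, since weaker encoding may go undetected.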